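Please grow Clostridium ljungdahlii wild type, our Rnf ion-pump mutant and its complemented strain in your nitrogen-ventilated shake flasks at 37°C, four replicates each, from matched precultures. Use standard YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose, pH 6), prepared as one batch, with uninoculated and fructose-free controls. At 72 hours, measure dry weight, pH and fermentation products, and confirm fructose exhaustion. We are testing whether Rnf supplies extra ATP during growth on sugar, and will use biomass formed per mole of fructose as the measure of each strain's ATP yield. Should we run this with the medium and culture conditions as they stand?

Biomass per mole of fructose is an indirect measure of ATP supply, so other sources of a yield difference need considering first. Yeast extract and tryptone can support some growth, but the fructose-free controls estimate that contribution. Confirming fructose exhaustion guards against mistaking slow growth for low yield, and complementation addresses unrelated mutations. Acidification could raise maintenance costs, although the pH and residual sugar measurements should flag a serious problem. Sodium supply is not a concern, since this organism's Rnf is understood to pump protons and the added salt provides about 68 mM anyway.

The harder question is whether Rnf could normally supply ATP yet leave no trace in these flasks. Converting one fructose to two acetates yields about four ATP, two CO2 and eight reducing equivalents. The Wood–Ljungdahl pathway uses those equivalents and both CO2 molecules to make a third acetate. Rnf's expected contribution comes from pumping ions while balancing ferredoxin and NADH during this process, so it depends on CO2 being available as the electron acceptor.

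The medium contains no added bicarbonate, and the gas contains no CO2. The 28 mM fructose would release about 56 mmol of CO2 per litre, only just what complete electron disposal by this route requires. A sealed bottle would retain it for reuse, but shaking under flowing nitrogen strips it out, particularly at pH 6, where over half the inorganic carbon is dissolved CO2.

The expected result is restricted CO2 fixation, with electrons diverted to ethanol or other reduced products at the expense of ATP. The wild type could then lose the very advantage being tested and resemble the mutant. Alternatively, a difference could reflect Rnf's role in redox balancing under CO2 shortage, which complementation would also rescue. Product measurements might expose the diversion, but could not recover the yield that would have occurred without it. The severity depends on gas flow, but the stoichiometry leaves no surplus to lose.

Even with ample CO2, however, biomass measures ATP only if energy is what limits growth, so the recipe must supply everything else in excess. It uses deionised water and lists no trace metals. Ferredoxin, pyruvate:ferredoxin oxidoreductase, CO dehydrogenase and Rnf itself all need iron, which here comes only incidentally from yeast extract and tryptone. Cells short of it could keep fermenting while building little, and still have exhausted their fructose by 72 hours.

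The ingredient list cannot show whether that incidental supply suffices. Limited experimental evidence for this organism indicates that it falls short: plain YTF gives reproducible growth, but added iron can roughly halve the batch time and raise biomass by half or more. An iron ceiling shared by all three strains could therefore conceal a real difference in ATP yield.

I would not run the medium as it stands. Add 20 µM iron(II), as 5.6 mg/L iron(II) sulfate heptahydrate, to the whole batch, including controls. Because ingredient lots vary, first follow wild-type optical density and fructose with and without the supplement, confirming that supplemented cultures keep accelerating until the sugar is gone. Including CO2 in the gas, with pH set after equilibration, covers the stripping risk, but cannot substitute for the iron.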